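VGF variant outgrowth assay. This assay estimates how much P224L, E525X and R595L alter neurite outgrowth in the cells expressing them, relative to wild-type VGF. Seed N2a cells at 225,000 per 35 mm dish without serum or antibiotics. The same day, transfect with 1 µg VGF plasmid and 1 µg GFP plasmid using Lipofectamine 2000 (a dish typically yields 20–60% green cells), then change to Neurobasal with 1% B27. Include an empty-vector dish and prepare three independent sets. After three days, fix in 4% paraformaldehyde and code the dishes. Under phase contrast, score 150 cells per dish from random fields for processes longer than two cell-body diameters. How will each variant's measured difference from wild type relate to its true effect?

If I imagine this giving a wrong answer with healthy cultures, plenty of green cells and a sensible empty-vector baseline, I end up at the scoring step. The 150 cells are chosen under phase contrast, so GFP is never used to identify which ones were transfected. With 20–60% green cells, roughly 40–80% of those scored will express no introduced VGF. Coding the dishes and repeating the experiment cannot reveal or remove that dilution.

If untransfected cells behave alike across dishes, the measured difference is the true difference multiplied by the transfected fraction. A true drop of 20 percentage points would appear as about 4 to 12. With 450 cells per construct, I roughly estimate a standard error of 3 points on a difference from counting alone, so a real effect could easily be missed. Subtracting the empty-vector baseline leaves the absolute difference just as diluted.

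Could secreted VGF rescue the design by acting on neighbouring cells? It might spread some of the effect, but only if neighbours responded about as strongly as the producers would the dilution vanish. I can't assume that, particularly for variants that may alter processing or secretion.

Unequal transfection between dishes would add further error. It could make an equivalent variant look different if its plasmid preparation consistently transfected worse. With matched DNA amounts and parallel handling, though, I expect mostly scatter, whereas the dilution occurs even when efficiencies match perfectly.

I therefore expect each variant's measured difference to underestimate its true effect in expressing cells, usually keeping the right direction but reaching only roughly 20–60% of the size. A null result would not show that a variant is harmless. I would select cells by GFP fluorescence first, then score 150 green cells per dish, including the empty-vector dish, and record each dish's green fraction.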